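The first tinge of brown in a bacterial flask is the moment to look for homogentisate, the raw material of the pigment pyomelanin. By the time the broth is dark, the compound may be undetectable, probably because it has oxidised. Anything short-lived can be abundant early and absent from a later sample.

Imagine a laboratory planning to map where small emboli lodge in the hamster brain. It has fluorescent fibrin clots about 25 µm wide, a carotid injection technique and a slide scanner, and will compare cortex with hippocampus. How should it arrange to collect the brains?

Here too, the object being counted can be destroyed while the investigator waits. The clot stands in for homogentisate, so a delayed count could suggest that a region was spared. Unlike the flask, the animal offers no colour change as a cue.

The timing must therefore be measured. Small fibrin clots can last days in mice, yet limited evidence shows them vanishing from rat brain within 24 hours. For hamsters, that is grounds for suspicion only.

The laboratory should map lodging immediately after injection, and pilot collections at 1, 3, 6 and 24 hours. A few differently coloured polystyrene beads, in a known dose, will verify delivery and allow tracking over days. If clots are being cleared, their number per bead should fall, and fibrin work should stay within the hours before they become scarce.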